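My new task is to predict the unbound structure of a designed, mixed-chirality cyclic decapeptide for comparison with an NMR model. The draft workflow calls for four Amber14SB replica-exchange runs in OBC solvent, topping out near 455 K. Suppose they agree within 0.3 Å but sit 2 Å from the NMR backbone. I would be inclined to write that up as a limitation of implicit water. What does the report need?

All four runs share a sampler, force field and ladder, so they also share their barriers. In these rings, repeats agree better than different protocols do, and can agree on the wrong fold. My 0.3 Å would establish neither convergence nor a solvent error.

I'll build the prediction from Amber96 and Amber14SB under both samplers. Replica exchange gets OBC, eight 1 μs replicas across 300–455.5 K, and 1 ps exchanges. Simulated tempering gets 10 μs, eight temperatures across 300–500 K, and 6 ps exchanges, with Amber14SB switched to GBN2. I'll skip the first 10%, pool equal counts of 300 K frames, align, project onto backbone principal components capturing 80% of the variance, and use HDBSCAN. The dominant cluster is near-native for most such peptides.

The mismatched cluster needs a rerun with only the ceiling raised. A trap shows up as a 300 K population drop well beyond the scatter among repeats, whereas persistence leaves the cause open. I'll submit the dominant pooled centroid, and call the original cluster a trap if I see that drop.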